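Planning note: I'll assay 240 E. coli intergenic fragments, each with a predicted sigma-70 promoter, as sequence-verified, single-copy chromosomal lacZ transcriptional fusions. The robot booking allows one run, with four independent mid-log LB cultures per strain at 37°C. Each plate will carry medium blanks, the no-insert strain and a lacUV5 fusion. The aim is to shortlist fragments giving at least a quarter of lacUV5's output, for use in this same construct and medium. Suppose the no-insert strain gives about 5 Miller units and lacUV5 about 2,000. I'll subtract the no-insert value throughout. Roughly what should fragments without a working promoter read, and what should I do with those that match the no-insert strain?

A fragment with no working promoter leaves me with whatever the construct produces by itself, so I expect roughly 5 Miller units raw and roughly zero after subtraction, including some small negative values. An insert could block a little upstream readthrough or add weak initiation from AT-rich sequence, so I shouldn't expect an exact match. My cutoff is a quarter of 1,995, or about 500 corrected units, which makes those shifts immaterial.

Could a fragment I want end up at background? A wrong or mutated insert is excluded by sequencing, and a single chromosomal copy removes plasmid loss and copy-number variation as practical concerns. A real promoter might be repressed in LB, need an absent activator or face away from lacZ. Its transcript might also terminate within the fragment, decay quickly or fold over the ribosome binding site. Those possibilities would matter if I were testing the promoter predictions, but I am choosing parts for this same construct and medium, where the same losses would apply.

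At the assay stage, failed growth would show in the optical density. A missed reagent addition or poor permeabilization could spoil a well, but is unlikely to reduce all four cultures of one strain a hundredfold, from 500 to 5. A plate-wide failure would show in lacUV5, and the blanks cover absorbance from the medium. Poor precision near background could blur 5 and 15 units, but neither is anywhere near my threshold. Having only one run leaves some uncertainty about fragments close to 500, without making those at background plausible candidates.

I see very little risk of discarding a useful fragment here. I'll run the screen as planned, record those matching the no-insert strain as having no detectable activity under these conditions, and leave them off the shortlist without further testing.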